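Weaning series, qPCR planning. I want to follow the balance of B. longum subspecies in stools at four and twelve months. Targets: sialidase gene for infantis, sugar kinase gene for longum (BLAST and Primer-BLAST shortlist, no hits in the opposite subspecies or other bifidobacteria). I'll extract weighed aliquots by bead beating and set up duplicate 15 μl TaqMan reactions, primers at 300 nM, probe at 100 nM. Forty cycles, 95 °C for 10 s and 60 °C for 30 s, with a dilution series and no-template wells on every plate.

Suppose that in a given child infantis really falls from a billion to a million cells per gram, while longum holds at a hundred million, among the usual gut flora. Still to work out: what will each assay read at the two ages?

The readings depend first on how many genomes reach a well. As a rough example, extracting 100 mg of stool into 100 μl and using 2 μl samples the equivalent of 2 mg. At full recovery, infantis supplies two million copies at four months and two thousand at twelve, while longum supplies two hundred thousand at both ages. Even 10% recovery leaves the smallest quantity comfortably measurable.

Cross-reaction matters most at twelve months, when longum outnumbers infantis a hundredfold and a 1% cross-signal would double the infantis result. However, the targets have no matches in the opposite subspecies or other bifidobacteria. Other gut organisms, including Bacteroides, carry sialidases and sugar kinases, but shared enzyme function rarely means enough DNA identity to bind two primers and a probe at 60 °C. A substantial false signal is therefore unlikely.

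Weaning could also change extraction recovery or inhibition. A twofold effect would shift a reading by about one cycle, which is small beside the expected change, and would affect both subspecies similarly.

The assays should therefore track the real populations. Infantis should read about 10^9 cells per gram at four months and 10^6 at twelve, crossing threshold roughly ten cycles later. Longum should read about 10^8 at both ages, with an essentially unchanged threshold cycle. Incomplete recovery may lower the absolute figures somewhat, but the infantis share should fall from about 91% to about 1%.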